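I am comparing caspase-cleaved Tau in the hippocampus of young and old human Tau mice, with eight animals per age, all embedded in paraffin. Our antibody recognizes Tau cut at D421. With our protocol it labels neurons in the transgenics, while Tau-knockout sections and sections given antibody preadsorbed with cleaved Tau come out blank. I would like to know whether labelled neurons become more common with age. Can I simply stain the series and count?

Yes. Staining misleads when a cleavage-site antibody binds something else in the section. That happens with the D13 antibody Tau-C6g, which labels paraffin mouse brain lacking its epitope and so calls for a denaturing blot. You have a different antibody, and under your own conditions it leaves epitope-free tissue blank and is blocked by its antigen. Counting is appropriate.

1. Choose sections at matched hippocampal levels, with the same thickness and spacing for every mouse. Space them widely enough that no neuron appears twice.
2. Have a colleague code the slides, and put both ages in every staining batch so that batch differences cannot pass for ageing.
3. Dewax, rehydrate, retrieve, block and stain exactly as before. Keep the antibody lot, dilution and development time fixed, since your controls apply to those conditions.
4. Carry a knockout section, a preadsorbed section, a no-primary section and a known positive through each run. Repeat any run in which they misbehave.
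5. Counterstain the nuclei and image everything with identical settings.
6. Outline each subfield and fix your definition of a positive cell before scoring. Count labelled neurons and all neurons within each outline.
7. For each mouse, calculate percent positive as 100 × labelled neurons ÷ total neurons. Also record total neurons per square millimetre, because cell loss in old animals could shift the percentage.
8. Decode the slides and compare ages using one value per mouse. Welch's t-test is suitable if the values are roughly normal. Plot every animal and give the difference with its confidence interval.

Report the outcome as the proportion of neurons positive for D421-cleaved Tau, and show the control images alongside it. Total Tau staining on neighbouring sections will help you judge whether any rise accompanies general Tau accumulation. Keep the conclusion to D421, as these slides say nothing about cutting at other sites.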